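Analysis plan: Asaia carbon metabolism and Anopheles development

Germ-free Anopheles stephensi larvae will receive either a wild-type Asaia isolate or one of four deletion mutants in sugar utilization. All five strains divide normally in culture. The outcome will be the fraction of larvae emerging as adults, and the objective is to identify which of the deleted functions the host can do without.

The primary contrast will be mutant versus wild type from a low, plate-verified inoculum, initially 10³ CFU/mL and raised if wild type supports development unreliably. We will repeat the contrast at about 10⁸ CFU/mL and include axenic controls. That heavier dose conceals E. coli β-oxidation defects in Aedes aegypti. Whether Asaia behaves likewise is unknown, so the paired doses will check this. Bacterial counts from water and larvae will show whether any deficit accompanies poor growth or colonization. No function will be classed as dispensable on high-dose results alone.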